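Can a preparation pass its standard measurement after losing a working part? Cyanobacterial membranes are treated with EDTA to remove part of ATP synthase and speed NADPH production. Their loosely attached light-collecting antennae come off too, cancelling much of the gain in dim light. Chlorophyll measurements miss this because the antennae contain none. In general, treatments reach beyond their targets, and durable components make poor witnesses for delicate ones.

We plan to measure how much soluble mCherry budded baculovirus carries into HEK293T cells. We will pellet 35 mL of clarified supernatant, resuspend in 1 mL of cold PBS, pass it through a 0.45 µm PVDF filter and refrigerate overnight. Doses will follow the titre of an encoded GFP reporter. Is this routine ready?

Here too, something loosely held must survive processing, while something else is used to set the dose.

| Role | Membranes | Baculovirus |
|---|---|---|
| Treatment | EDTA | Final filtration |
| Vulnerable part | Antennae | Free mCherry |
| Reassuring measure | Chlorophyll | Titre |

Expect to underestimate delivery, and perhaps to reject a useful carrier. Filtering concentrated baculovirus can severely reduce protein delivery with little loss of titre, probably because the envelope shears. Antennae can be added back, but here the remedy is prevention.

Clarify at 4,000 × g for 10 minutes and use the 0.45 µm filter on the dilute supernatant. Pellet in sterile tubes at 80,000 × g for 90 minutes, resuspend gently in sterile PBS and aliquot aseptically without refiltering. Judge any additional step by comparing cellular mCherry from treated and untreated portions at 4–8 hours, using equal, non-saturating transducing units.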